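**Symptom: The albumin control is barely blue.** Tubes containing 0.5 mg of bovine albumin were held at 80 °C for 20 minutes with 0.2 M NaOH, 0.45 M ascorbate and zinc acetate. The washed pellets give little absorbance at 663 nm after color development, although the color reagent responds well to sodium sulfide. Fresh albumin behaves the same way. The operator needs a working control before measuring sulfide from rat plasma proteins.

Protein releases sulfide in hot alkali without any reductant. Ascorbate strongly suppresses the yield under your conditions, so replacing the albumin cannot help.

Remake the mixture without ascorbate, using final concentrations of about 0.2 M trisodium phosphate, 0.12 M SDS and 40 mM zinc acetate. The phosphate gives steadier results than NaOH. Have all three in the tube before it is heated, then cap it and shake for 45 minutes at 95 °C, since 20 minutes at 80 °C may leave release incomplete. A working albumin control gives roughly 270 µmol/g.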